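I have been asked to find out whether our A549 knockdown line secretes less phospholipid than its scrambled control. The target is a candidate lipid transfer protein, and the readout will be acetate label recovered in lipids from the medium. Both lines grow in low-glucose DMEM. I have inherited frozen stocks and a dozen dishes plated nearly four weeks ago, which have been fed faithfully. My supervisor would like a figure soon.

A quick result from those dishes could make the gene look irrelevant simply because both lines have largely stopped secreting. At that age I should expect weak respiration, many dying cells and hardly any phosphatidylglycerol synthesis. Arrested growth, lipid stores or strong surfactant protein A would not reassure me, because declining cultures show all three.

My main decision is therefore to replate and aim for day 7, near the maximum of secretion per unit protein. Once the stocks recover, I will put 200,000 cells in each 90 mm dish with 10% serum and feed on day 3. On day 5 they get serum-free medium with 0.5 µCi/mL carbon-14 acetate. Two days later I will count the extracted medium lipids, scale to the full volume and divide by cell protein, checking the answer per cell too. Unlabelled partners get annexin V and propidium iodide, since leaked membrane could pass for secretion.

Day 7 is an estimate, and the knockdown might crowd at a different rate. I will sample both lines on days 4 and 10 as well.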